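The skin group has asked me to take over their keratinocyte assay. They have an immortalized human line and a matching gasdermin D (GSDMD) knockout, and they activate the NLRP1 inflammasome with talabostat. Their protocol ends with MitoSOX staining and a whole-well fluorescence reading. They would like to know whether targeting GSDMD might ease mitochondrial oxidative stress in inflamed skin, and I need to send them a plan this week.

What will actually be left in these wells when I read them? If parental cells burst and knockouts stay, I'll be comparing different numbers of cells. Half as many cells at twice the brightness would make GSDMD look irrelevant. I could read early, but might miss the response. Keeping only dye-negative cells would throw away those with pores.

Glycine is the better choice, since it stops the bursting and lets the pores carry on. I'll set up each line with vehicle or talabostat, then double everything for plus and minus 5 mM glycine. It goes in an hour before the drug. I must also put it in any fresh medium, the stain, the washes and the final buffer.

My main job is proving protection. The evidence is slim and comes from mouse macrophages, so I can't assume it carries over. I'll save supernatant before staining and calculate percent lactate dehydrogenase release as 100 × (sample − unstimulated)/(fully lysed − unstimulated). I want parental release in glycine down near the knockout's. SYTOX won't tell me, because it slips through pores anyway. I'll pilot six hours and back off on time or dose if a gap remains. If hardly anything lyses without glycine, it won't add much.

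Then I'll load 2 µM MitoSOX for 30 minutes at 37°C, wash gently, and read in imaging buffer at 510/580 nm. I'll subtract blanks, divide by each line's vehicle value in the same glycine condition, and test the genotype-by-glycine interaction by two-way ANOVA over independent runs.

I also need comparable cell counts, especially as glycine won't rescue detached or apoptotic cells. It shouldn't shift my baseline, and 20 µM MitoTEMPO an hour before talabostat should reduce the response. I'll image for nuclear dye, since protected cells can still be leaky with depolarized mitochondria.

If parental cells pull ahead in glycine, I'll say that supports a GSDMD contribution, whether direct or through plasma membrane pores. If they stay level with lysis matched, a large contribution at that time looks unlikely.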